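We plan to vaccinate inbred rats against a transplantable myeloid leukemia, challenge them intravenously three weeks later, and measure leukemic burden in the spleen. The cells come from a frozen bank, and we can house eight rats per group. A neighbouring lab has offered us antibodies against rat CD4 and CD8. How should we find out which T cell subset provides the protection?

If you inject those antibodies, a single surface molecule will decide what gets removed, in an animal containing cells that the marker was never meant to classify. Markers earn their reputations in limited surveys, and often turn up elsewhere. In mice, for example, a genetic reporter used to count innate lymphoid cells also labels T cells, which can make up most of the supposed count.

Your unsurveyed population is the leukemia. If it bears the target, the antibody could kill leukemic cells while removing the T cells that restrain them. The effects would offset each other, and a protective subset could look useless.

For your line this is only a suspicion, but a depleting antibody can hit a tumor of any lineage. The mouse myeloma MOPC315 reportedly expresses CD4, which is probably why anti-CD4 slows it. Before committing rats, stain your bank with both depleting clones, including a viability dye, Fc block, isotype controls and splenocytes as positives. Repeat on leukemia recovered from untreated rats, excluding host lymphocytes. If it is negative, cross vaccine or control with depletion or isotype, but confirm any implicated subset by T cell transfer, because rat natural killer cells also carry CD8 and rat monocytes and macrophages carry CD4. If it is positive, validate a transfer experiment instead, giving naive rats negatively selected immune T cells with and without that subset before challenge.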